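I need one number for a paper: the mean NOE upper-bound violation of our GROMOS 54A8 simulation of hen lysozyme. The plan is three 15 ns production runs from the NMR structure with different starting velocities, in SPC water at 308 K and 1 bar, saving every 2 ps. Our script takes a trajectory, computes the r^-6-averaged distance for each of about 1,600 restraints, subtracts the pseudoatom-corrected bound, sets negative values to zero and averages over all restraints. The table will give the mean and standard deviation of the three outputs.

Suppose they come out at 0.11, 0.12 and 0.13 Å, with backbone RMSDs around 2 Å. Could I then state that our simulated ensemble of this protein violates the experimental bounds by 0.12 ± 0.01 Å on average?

The bounds come from a solution experiment, so I first want to know whether the calculated distances are comparable. GROMOS has no explicit aliphatic hydrogens, but virtual sites and pseudoatom corrections are the normal treatment. An r^-3 average can be argued for when internal motion is faster than tumbling, but r^-6 is accepted if stated. Including satisfied restraints as zeros is also conventional, and RMSDs around 2 Å give me no reason to suspect unfolding.

An NOE, though, averages over all the molecules in the tube before any bound is assigned. The script mirrors that when one trajectory is the whole ensemble. Here the ensemble consists of three trajectories, and each is compared with the bounds separately. In 15 ns, a slow side chain or loop could stay in a different state in each run without showing in the overall RMSD.

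Would the order matter? Suppose a pair with a 4 Å bound sits at 3.5 Å in one run and 6 Å in the other two. The violations are 0, 2 and 2 Å, averaging 1.33 Å. Pooling the frames gives an effective distance of about 4.15 Å, a violation of only 0.15 Å. The direction is general, because the clipped violation is a convex function of the mean r^-6. For equally long runs, the pooled result cannot exceed the mean of the separate results.

The agreement among 0.11, 0.12 and 0.13 Å doesn't show that the gap is small, since runs can reach similar totals by violating different restraints. I am certain that the ensemble value is at most 0.12 Å, but these outputs cannot tell me how much lower it is.

So I would not make that statement, because 0.12 ± 0.01 Å describes individual 15 ns runs. I would concatenate the three trajectories, run the script once, and report that number as the mean violation of the pooled 45 ns ensemble.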